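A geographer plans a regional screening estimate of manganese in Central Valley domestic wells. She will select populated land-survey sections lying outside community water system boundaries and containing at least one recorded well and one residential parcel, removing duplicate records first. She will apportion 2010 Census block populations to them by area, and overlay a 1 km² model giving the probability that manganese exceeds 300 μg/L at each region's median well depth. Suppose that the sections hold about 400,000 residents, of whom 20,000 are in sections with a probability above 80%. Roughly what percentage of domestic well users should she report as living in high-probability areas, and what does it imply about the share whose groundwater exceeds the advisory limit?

Let's start with 20,000 out of 400,000, which is 5%, and see what each processing step does to it. Removing duplicates should change little, since a section qualifies with just one well. The boundary and parcel filters miss people with unrecorded wells or private wells inside service areas, so we are describing likely well users in the selected sections.

Area apportionment also spreads people evenly across each block, including its empty fields. Could that manufacture our percentage? An undercount shared by all sections cancels in the ratio, and moving people between neighbouring sections matters only when they cross the 80% contour or leave the selection. Manganese follows broad patterns of sediment and reducing conditions, so neighbours will often be classed alike. To shift the answer by even one percentage point, we need a net transfer of 4,000 people, a fifth of the high-probability group. Errors at the edges could give us roughly 4% or 6%, but nothing here suggests a bias large enough to change the screening message.

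The overlay does something more consequential, because it turns a probability at one representative depth into a yes or no label. Individual wells are shallower or deeper, and the other 380,000 people do not have zero risk. If the model is well calibrated, the high-probability sections contribute about 16,000 to 20,000 people with exceedances. If the remainder averaged just 5% probability, purely as an illustration, they would add another 19,000.

So she should report that about 5% of the estimated domestic well population lives where the modelled probability of exceeding 300 μg/L is above 80%. Those areas alone imply that roughly 4 to 5% have groundwater above the limit, and the regional share is probably higher. To estimate it, we would multiply each section's population by its probability, sum the results and divide by 400,000.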